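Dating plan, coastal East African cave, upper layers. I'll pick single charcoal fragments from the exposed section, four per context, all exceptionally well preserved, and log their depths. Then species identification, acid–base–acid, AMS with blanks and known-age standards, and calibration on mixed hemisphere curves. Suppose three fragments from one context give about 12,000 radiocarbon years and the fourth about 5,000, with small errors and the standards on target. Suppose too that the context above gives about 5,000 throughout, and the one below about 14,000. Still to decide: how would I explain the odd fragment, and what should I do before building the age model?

Could young carbon have survived pretreatment? Shifting 12,000 years to 5,000 would require roughly 40% of the fragment's carbon to be modern, which is implausible for well-preserved, cleaned charcoal whose three neighbours agree. Harsher cleaning is unnecessary. The odd date also matches the overlying context, while 12,000 fits the sequence.

The fragment most likely came down from above, through a burrow, root channel or crack, or during sampling. Before modelling, I'll check its logged depth against the contact and inspect the section for disturbance. I'll then report it as intrusive, exclude it from this context's age, and use the three concordant dates.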